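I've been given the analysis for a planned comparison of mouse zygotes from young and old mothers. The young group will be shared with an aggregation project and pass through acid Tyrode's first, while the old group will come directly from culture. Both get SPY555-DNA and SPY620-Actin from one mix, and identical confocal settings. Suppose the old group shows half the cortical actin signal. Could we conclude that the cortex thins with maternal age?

The groups differ in their handling before the label is added, as well as in the variable we care about. Fluorescence reflects how successfully a specimen was stained as well as how much target it holds. When handling tracks the biological grouping, a common stain and common settings can't tell those contributions apart.

In this design, only the young embryos lose their zona pellucida. That should favour them in brightness, so we could announce an age-related loss of actin even if none existed.

No, then, we couldn't conclude it. Stripping mouse zygotes with acid Tyrode's is reported to boost labeling substantially, despite the dyes' small size. The observation is qualitative and unexplained, and the gain for each dye is unknown. I therefore can't apply a correction factor, or rescue the comparison by dividing actin by DNA.

I'll ask for both ages to be stripped identically, retrieved as soon as the zona dissolves and washed straight into KSOM. They should then be stained side by side for 1.5 hours. We'll choose one unsaturated exposure per channel using zona-free embryos of both ages, and I'll compare intensities only between those matched preparations.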